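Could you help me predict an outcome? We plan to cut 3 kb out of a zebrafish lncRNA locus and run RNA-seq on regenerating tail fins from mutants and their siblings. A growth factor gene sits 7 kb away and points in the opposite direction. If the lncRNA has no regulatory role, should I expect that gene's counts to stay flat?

A gene's count includes reads from transcripts that run into it from elsewhere, so yours could rise regardless. In mouse embryos, a two-exon Hotair deletion creates an extended RNA that reaches the divergent neighbor, Hoxc11. Check whether your fish do something similar.

Collect sibling fins at the same regeneration stage and make stranded libraries. Plot uniquely mapped coverage for each strand through both flanking genes, comparing genotypes between breakpoint and neighbor. If mutant-only transcription reaches the gene, treat it as a candidate cause of any change, and report that change as an effect of the allele.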